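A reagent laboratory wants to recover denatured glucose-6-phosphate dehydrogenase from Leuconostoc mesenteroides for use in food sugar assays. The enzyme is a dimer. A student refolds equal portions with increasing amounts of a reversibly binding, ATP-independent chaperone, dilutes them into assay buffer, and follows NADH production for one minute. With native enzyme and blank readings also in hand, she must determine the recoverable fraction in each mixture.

Question 1: Why might her readings fail to give that fraction?

Answer: They mainly measure dimers that were already active at sampling. Other subunits may be almost fully folded but still bound to chaperone. Dilution lets them begin pairing, although rebinding competes with that process. The resulting lag grows with chaperone concentration and can exceed ten minutes. Initial rates therefore leave out an increasing share of recoverable enzyme across the series.

Question 2: How should she measure and calculate it?

Answer: Above all, she must record well past the lag. She should pilot the mixture with most chaperone, taking readings every 10–15 seconds for a provisional 30–60 minutes and continuing if the slope is still rising. All assays need the same enzyme concentration and dilution, enough substrate to outlast the lag, and an immediate start to recording.

Next, she should calculate slopes in a moving window broad enough to suppress noise and fit each trace's steepest sustained linear region. If that slope is S, the corresponding slope for equal native enzyme is N, and the blank slope is B, then percent yield is 100 × (S − B)/(N − B).

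Extending the fitted line back to the starting absorbance gives the lag time, which she reports separately. Where substrate depletion or accumulating product limits the rate first, the yield is only a lower bound.

Question 3: How can she tell whether delayed assembly is the right explanation?

Answer: Support comes from GAPDH with trigger factor, so her pair needs its own checks. Adding chaperone should prolong the lag, whereas raising enzyme and chaperone in proportion should shorten it. Activity should develop much faster in the assay than during refolding from denaturant. Otherwise, late slopes may include new folding. Tryptophan fluorescence or protease resistance can help assess the bound protein's fold. Even if these checks pass, assembly delay may not explain every loss at large chaperone excess.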